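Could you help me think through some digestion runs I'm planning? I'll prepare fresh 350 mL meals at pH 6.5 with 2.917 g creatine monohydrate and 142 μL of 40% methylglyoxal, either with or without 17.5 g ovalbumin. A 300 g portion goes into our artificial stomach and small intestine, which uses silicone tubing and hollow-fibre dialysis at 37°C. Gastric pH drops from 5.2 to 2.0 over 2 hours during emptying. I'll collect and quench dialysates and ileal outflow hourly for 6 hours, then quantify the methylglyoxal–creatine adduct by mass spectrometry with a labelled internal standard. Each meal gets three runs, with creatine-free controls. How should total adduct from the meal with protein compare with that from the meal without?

Each meal contains about 19.6 mmol creatine and 0.9 mmol methylglyoxal, so methylglyoxal limits the yield. Adduct should form mainly near neutral intestinal pH, while dialysis removes both reactants. Ovalbumin adds roughly 6 mmol arginine, 8 mmol lysine and 1.5 mmol cysteine thiol, which become more accessible during digestion and compete for methylglyoxal. Creatine remains the most abundant partner, however, and much of the binding to lysine and thiols is reversible.

Creatine could cyclise to creatinine in the warm acid or be lost in the apparatus. With a twentyfold excess, such losses would affect the comparison only if large and unequal between meals. Cyclisation over two hours at 37°C should consume a few percent at most, and this very polar compound has little affinity for silicone. Both meals also share the same pH programme and dialysis, so these losses should not change the ranking.

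Total adduct, summed across dialysates and ileal outflow, should be lower with ovalbumin but still substantial. A rough expectation is a reduction of a few tens of percent, with the creatine-free controls near background.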